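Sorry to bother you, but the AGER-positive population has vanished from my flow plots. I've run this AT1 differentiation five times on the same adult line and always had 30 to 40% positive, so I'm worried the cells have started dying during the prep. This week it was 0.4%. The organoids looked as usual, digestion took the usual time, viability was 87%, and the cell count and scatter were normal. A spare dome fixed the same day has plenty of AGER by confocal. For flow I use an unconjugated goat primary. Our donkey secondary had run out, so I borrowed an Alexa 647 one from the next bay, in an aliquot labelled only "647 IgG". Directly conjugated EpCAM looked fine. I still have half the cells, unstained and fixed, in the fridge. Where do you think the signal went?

My bet is that the borrowed secondary doesn't recognise goat IgG. "647 IgG" could easily be anti-rabbit or anti-mouse, and it's the one thing you changed. With 87% viability, normal scatter and AGER visible by confocal, your cells look fine.

Get a clearly labelled donkey anti-goat Alexa 647 and split some of the fixed cells three ways: primary plus the new secondary, primary plus the borrowed one, and new secondary alone. Use your usual primary dilution, then secondary at about 1:500 to 1:1,000 for 30 minutes in the dark. Block with donkey serum, since goat serum would soak up the secondary. If only the first tube is positive, you have your answer and have probably rescued the experiment, though fixation may shift the percentage a little. Stain in the next few days and keep some cells back.

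If both primary tubes are negative, run beads to check the red laser and 647 detector, which EpCAM won't have tested if it's on another channel. Then try a fresh aliquot of primary, including a permeabilised tube if that's how you stained the dome.

Before any of that, ask the aliquot's owner what it is, as that may settle it in a minute. If it's raised in goat, it certainly isn't anti-goat.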